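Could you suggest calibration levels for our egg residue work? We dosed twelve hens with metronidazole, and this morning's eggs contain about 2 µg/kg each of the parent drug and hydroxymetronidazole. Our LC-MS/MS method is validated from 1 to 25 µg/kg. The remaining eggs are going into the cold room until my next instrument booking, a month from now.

Homogenise those eggs today and freeze aliquots at −20 °C. Both residues will then last the month, and matrix-matched standards at 1, 2, 5, 10 and 25 µg/kg should serve.

In the cold room, expect to lose over half the parent and about three quarters of the metabolite. That leaves around 0.8 and 0.5 µg/kg, which your method cannot quantify. If you must refrigerate, validate a more sensitive preparation, such as solid-phase extraction with concentration, and calibrate from about 0.2 µg/kg. These forecasts are uncertain, so compare stored replicates with today's result well before your booking.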